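At 10 mM, lidocaine releases the peptide CGRP from mouse nerves only if they have the channels TRPA1 and TRPV1. At 30 mM, even nerves lacking both respond, partly by drawing on internal calcium stores. An experimenter using that dose would dismiss the channels.

Consider also a drug that enlists two enzymes to degrade its target. Altering it to lose one enzyme may leave its potency intact, probably because higher levels inside cells let the other compensate. In each case, the output survives by another path, and the disabled path gets too little credit.

Exercise

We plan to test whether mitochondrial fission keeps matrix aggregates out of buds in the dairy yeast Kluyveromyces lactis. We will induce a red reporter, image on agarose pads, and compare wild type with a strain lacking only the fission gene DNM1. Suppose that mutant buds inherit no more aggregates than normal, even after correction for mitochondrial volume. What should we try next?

Solution

The assay records where aggregates finish, and cannot distinguish an irrelevant process from one that has been replaced. Deleting DNM1 corresponds to removing the channels or the enzyme, so look for the replacement. In baker's yeast, it is the nets built by unopposed fusion, which concentrate aggregates and can erase or reverse the retention defect. Volume correction fails because aggregates are unevenly spread. If K. lactis does likewise, we would wrongly dismiss fission.

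No gentler dose is available for a deletion, so control the shape genetically. First check for aggregates in nets. Then delete the fusion gene FZO1 in the dnm1Δ strain, a combination that stays tubular in baker's yeast, and confirm viability and shape here. Build dnm1Δ mgm1Δ as well, to probe residual clustering through the matrix. Follow clustering for at least 90 minutes and score 150–300 cells per strain. If remodeling aids retention, the tubular mutants should cluster aggregates more slowly and pass on more.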